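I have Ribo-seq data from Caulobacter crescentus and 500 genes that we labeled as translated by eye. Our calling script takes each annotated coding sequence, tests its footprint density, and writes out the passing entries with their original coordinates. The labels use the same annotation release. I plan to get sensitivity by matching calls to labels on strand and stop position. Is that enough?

Your script writes out annotated coding sequences with their original coordinates, so every call is already a complete gene. Matching on stops becomes misleading when a caller chooses its own starts and reports short internal fragments, as Ribo-TISH often does in bacteria. Your script cannot produce those, and because the labels share its annotation, a matching stop identifies the same full interval.

Go ahead as planned. Count each labeled gene once if a call has its strand and stop position, then divide by 500 to obtain sensitivity.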